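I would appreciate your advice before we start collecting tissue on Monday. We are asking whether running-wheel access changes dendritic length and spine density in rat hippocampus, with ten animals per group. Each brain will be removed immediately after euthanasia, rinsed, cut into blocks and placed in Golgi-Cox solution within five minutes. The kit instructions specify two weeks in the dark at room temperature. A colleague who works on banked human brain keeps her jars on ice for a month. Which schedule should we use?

Your colleague's schedule suits brain that was frozen unfixed. Such tissue degrades rapidly after thawing, so warm incubation costs it many neurons and spines. Your blocks will reach the solution within minutes of death and will never have been frozen, which is the situation the kit was designed for. Use its two weeks at room temperature, keep the jars dark and change the solution as directed. Ice has no demonstrated advantage for fresh brain and could leave distal dendrites unfilled, compromising your length measurements. Process runners and controls side by side.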